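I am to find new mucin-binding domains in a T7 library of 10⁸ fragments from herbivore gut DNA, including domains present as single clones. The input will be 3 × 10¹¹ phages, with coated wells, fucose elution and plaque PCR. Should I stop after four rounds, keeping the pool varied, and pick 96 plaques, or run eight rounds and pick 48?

The obvious worry is that rare clones will be missing from the input, but 3,000 copies apiece should cover that.

What bothers me more is choosing when to look without knowing how fast the signal grows. An effect that develops gradually reads as no effect if I sample too soon. Cells given the DNA-damaging drug illudin S are like this: a sensitive mutant copies its DNA almost normally just after treatment and slows hours later, probably because the drug needs activating.

Round four would be my premature measurement. The pool might well be varied, but I would see mostly background and write off binders that were steadily gaining.

I need the actual rate, which no analogy supplies. For T7 on glycan wells, the working estimate is only about 15-fold per round, perhaps owing to weak binding and slower growth of recombinants. Four rounds take one in 10⁸ to about one in 2,000, giving 96 plaques a 5% chance of including that clone. It needs six rounds or more to reach 10%. I'll run eight, accept a narrower final pool, archive the intermediate ones, and sequence recurring inserts from round six onwards.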